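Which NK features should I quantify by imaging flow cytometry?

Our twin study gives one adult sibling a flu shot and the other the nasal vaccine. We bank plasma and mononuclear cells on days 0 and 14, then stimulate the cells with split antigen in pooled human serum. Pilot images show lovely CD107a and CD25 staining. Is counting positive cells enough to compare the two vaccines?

**Best answer:** Change what goes into the wells first. Much of that staining comes from flu-specific IgG in the pool, which activates NK cells at both visits. Expect nearly flat counts with either vaccine, however good your imaging or matching. CD25 won't report T cell help either, as it responds to IgG and type I interferon while IL-2 blockade has no detectable effect.

To capture vaccine-induced antibody activity, divide each twin's day 0 cells between their own day 0 and day 14 plasma. Stimulate for six hours and compare background-subtracted CD107a, separately for shot and spray. Any rise is expected with the shot.

To capture changes in the cells, give IFN-γ a channel. Culture both visits for 18 hours in 10% pooled serum, using untreated and protein G-depleted portions of the same lot. Subtract no-antigen wells and compare visits within each medium. Group by cytomegalovirus serostatus, because twins can differ and carriers show little boost.

Not every lab gets this pattern, and some see post-vaccination plasma reduce CD107a. Try a few pairs first, checking that direction and whether depletion preserves IFN-γ.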